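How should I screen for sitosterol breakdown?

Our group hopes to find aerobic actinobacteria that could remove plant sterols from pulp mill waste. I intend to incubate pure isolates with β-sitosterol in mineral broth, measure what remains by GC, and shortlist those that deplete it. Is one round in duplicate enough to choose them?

It can establish positives, but retest the negatives. With cholesterol and testosterone, some actinobacteria need a carrier, and strains differ in which works. Whether sitosterol behaves likewise is unsettled, so check directly.

Compare plain broth, 1% methyl-β-cyclodextrin and 0.1% tyloxapol, using less if growth on a familiar substrate suffers. Extract complete cultures alongside matching sterile and sterol-free controls. If nothing disappears, repeat all three with an added organic substrate, counting removal there as metabolism only. Shortlist every isolate that repeatedly beats its controls in any one condition.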